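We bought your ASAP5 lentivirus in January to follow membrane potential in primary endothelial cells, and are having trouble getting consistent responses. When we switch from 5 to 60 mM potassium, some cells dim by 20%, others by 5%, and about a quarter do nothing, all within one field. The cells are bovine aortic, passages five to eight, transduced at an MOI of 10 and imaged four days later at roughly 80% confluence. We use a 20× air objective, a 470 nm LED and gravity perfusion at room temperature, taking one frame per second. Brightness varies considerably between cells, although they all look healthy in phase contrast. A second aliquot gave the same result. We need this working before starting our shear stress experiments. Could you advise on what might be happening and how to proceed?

Most likely, your cells have different resting potentials, which is common in cultured endothelium. Potassium at 60 mM pulls them toward about −20 mV, so cells already there won't respond. The 20% dimming suggests ASAP5 is working.

- Test this first by repeating the switch with 1 µM valinomycin, which makes voltage follow potassium. If responses converge, the variation is biological. Try earlier passages, two days past confluence, when coupling should even out potentials.
- If weak responders show bright interiors, intracellular sensor is diluting the signal. Subtract background, measure cell edges and try an MOI of 3 to 5.
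- If responses depend on position, check solution exchange with dye.

If nonresponders persist, patch a few to test the sensor directly. For shear, work at 37°C and include a membrane GFP control, since flow can shift focus.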